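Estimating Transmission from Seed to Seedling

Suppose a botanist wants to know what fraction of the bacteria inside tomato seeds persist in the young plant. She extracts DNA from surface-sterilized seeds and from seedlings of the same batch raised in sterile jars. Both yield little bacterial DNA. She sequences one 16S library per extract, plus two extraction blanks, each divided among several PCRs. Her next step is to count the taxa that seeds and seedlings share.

The overlap is meaningful only if both lists are sound, and deleting taxa found in blanks will not make them so. Most reagent contaminants supply about one template per reaction or fewer. Chance puts them into some libraries while sparing the blanks, creating false cases of both transmission and loss.

Abundant contaminants offer a steadier reference. After verifying that the independently amplified blanks share a dominant one, discard clusters under about 50 reads and list each blank's five leading taxa. In each plant library, define C as the abundance, within that library, of whichever listed taxon ranks highest there.

Accept taxa above C. Label those between 0.2 × C and C as likely if no blank contains them, and exclude everything lower. Thus, when C is 10%, acceptance begins above 10% and exclusion below 2%. Calculate the overlap with and without the likely taxa, remembering that some rare residents will be lost.

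Where low-load extracts lack a consistent reference, use replicate PCRs and count only reproducible taxa unexplained by controls. The factor 0.2 comes from one laboratory, so check it with a diluted, staggered mock community.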